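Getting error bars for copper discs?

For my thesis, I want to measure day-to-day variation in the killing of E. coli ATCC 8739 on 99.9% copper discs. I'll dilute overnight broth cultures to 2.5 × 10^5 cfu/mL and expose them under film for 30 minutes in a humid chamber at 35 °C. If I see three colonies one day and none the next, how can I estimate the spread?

Counts like those arise when copper removes several logs from a modest starting population and you plate only part of what remains. Chance then dominates the colony count, and more days of near-empty plates will say little about variation in killing.

Dilute your cultures less, aiming for 2 × 10^8 cfu/mL in 1/500 nutrient broth. Pellet and resuspend the cells so that the medium stays the same. For your strain and conditions, the log reduction isn't detectably smaller near 10^9 cfu/mL than near 10^5, so expect more survivors at a roughly similar kill.

Stick with overnight broth, since agar-grown cells die more easily on copper. Keep the main runs at 30 minutes too, as extra time means extra killing.

Experience with density varies from lab to lab, so begin by testing both suspensions alongside each other. Use the same replicate cultures, matching inert discs and one exposure short enough to count both. Compute log10(inert count / copper count). Provided any difference lies within replicate scatter, collect your thesis data with the concentrated suspension.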